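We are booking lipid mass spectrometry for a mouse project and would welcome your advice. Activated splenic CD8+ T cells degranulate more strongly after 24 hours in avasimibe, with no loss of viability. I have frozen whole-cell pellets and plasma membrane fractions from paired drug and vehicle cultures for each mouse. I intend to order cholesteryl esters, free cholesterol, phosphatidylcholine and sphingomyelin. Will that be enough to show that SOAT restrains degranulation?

A fall in cholesteryl esters shows that a drug reached SOAT, but says nothing about what else it inhibited. In activated human CD4+ T cells, avasimibe also suppresses glucosylceramide synthase (GCS), lowering membrane hexosylceramide and raising ceramide. Your panel would miss this, although it could explain the whole phenotype. The evidence is narrow, so test whether it extends to your mouse cells.

1. Keep esters and free cholesterol, and add ceramide and hexosylceramide in the membrane fractions. Phosphatidylcholine and sphingomyelin cannot stand in for them.

2. For each mouse, calculate (hexosylceramide/ceramide with drug) ÷ (hexosylceramide/ceramide with vehicle). Membrane recovery cancels out. Results consistently under one suggest reduced GCS activity, whether or not ceramide rises.

3. Repeat degranulation with vehicle, avasimibe, pactimibe and eliglustat side by side. This step matters most, because it connects an enzyme to your phenotype. Pactimibe inhibits SOAT while sparing GCS, so choose a non-toxic dose that depletes esters as much as avasimibe does. Eliglustat inhibits GCS selectively. K604 is an unreliable substitute for pactimibe because it sometimes affects GCS, and D-PDMP has too many other effects to replace eliglustat.

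4. Favour GCS if eliglustat enhances degranulation and pactimibe does not. Favour SOAT if the reverse holds and pactimibe leaves sphingolipids unchanged. If both enhance it, both pathways may be involved.

5. Assay the synthase. Incubate 40 µg of lysate protein with 10 µM NBD-C6-ceramide and 2 mM UDP-glucose in 50 mM HEPES (pH 7.4), 25 mM KCl and 5 mM MnCl2 for 30 minutes at 37 °C. Extract, run thin-layer chromatography in chloroform/methanol/water (65:25:4), and compare fluorescent glucosylceramide with vehicle and D-PDMP controls. Confirm the responsible enzyme by knockout if you can.

If both the sphingolipids and GCS activity are unchanged at your dose and duration, this alternative becomes unlikely.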